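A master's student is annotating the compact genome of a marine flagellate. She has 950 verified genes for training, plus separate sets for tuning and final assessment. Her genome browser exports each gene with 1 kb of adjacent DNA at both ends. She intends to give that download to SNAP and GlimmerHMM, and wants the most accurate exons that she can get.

**Which choice deserves another look?**
The flank length does, since it can influence accuracy as strongly as the number of training genes.

**How should she set it?**
She should train on identical genes with 250-, 500- and 1,000-base flanks, then compare exon sensitivity and specificity within her tuning genes. Too little is known to assume a universal optimum.

**Can GlimmerHMM's best length serve for SNAP?**
It can only if SNAP's own comparison agrees. Long flanks that leave GlimmerHMM level or slightly better can take up to around ten points off SNAP's exon scores.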